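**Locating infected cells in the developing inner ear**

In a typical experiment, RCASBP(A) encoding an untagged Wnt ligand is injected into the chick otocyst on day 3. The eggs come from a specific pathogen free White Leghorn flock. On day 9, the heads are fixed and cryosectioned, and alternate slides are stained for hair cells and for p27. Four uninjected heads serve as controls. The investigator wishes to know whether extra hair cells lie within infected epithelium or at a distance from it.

A p27-positive patch arises either when the vector infects cells or when inherited proviruses express their own Gag. Nearly all chickens carry such proviruses, and expression is common despite certification. It can form broad domains or short columns indistinguishable from infected clones. Because embryos within a flock differ, four negative heads cannot validate a fifth. Staining p19 adds nothing, as the two proteins are co-expressed.

The envelope separates these sources, because the endogenous loci belong to subgroup E. Incubate paraformaldehyde-fixed sections overnight at 4°C with chicken antiserum specific for subgroup A, initially at 1:5000, and detect with fluorescent anti-chicken IgY. Where antiserum is unavailable, hybridize with a probe for the A-specific regions of gp85.

The antiserum has little documented validation, so titrate it on known infected and uninjected ears. Above all, uninjected tissue that stains for Gag should remain envelope-negative. A secondary-only slide reveals binding to embryonic IgY.

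Measure the distance from each extra hair cell to the nearest envelope-positive domain, and confirm Wnt transgene expression separately.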